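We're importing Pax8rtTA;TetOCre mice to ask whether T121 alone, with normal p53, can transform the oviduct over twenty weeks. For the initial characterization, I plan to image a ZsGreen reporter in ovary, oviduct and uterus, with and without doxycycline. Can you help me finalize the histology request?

Add thymus from induced and never-induced animals, with an epithelial co-stain and Cre-negative reporter controls. Your three organs can look clean while thymic epithelium recombines without doxycycline. Even with normal p53, T121 mice on this driver develop lethal thymic overgrowth, most likely from that leak, so sample wherever the allele could cause injury as well as the promoter's usual territory.

If the thymic epithelium is labeled, run a small T121 pilot with and without drug. Compare breathing and thymus weight with Cre-negative littermates through your planned endpoint before committing to twenty weeks.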